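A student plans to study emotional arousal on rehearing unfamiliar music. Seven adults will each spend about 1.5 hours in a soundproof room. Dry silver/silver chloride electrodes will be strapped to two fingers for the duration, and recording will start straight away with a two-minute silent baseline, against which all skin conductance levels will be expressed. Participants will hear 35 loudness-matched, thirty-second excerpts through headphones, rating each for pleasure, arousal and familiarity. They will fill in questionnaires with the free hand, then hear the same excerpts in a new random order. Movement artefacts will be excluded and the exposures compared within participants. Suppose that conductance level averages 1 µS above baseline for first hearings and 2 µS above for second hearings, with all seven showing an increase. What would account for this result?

Dry electrodes have no gel, so they depend on the wearer's sweat for electrical contact. Once they are strapped on, moisture accumulates underneath and hydrates the outer skin, and measured conductance commonly climbs for tens of minutes or longer without any change in arousal.

Here the baseline is taken when contact is poorest, first hearings come next, and second hearings always come last. Settling can amount to a microsiemens or more, in the observed direction, and would affect all seven people. Shuffling excerpts within each block, removing movement artefacts and comparing within participants all leave that trend intact.

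The rise from 1 to 2 µS is therefore most plausibly explained by hydration under the electrodes, and any effect of rehearing cannot be separated from it. The student should use isotonic gel, let the signal stabilise, and measure each response against the seconds just before that excerpt. Mixing new excerpts into the second block would then show whether repeated music is more arousing than unfamiliar music heard at the same time.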